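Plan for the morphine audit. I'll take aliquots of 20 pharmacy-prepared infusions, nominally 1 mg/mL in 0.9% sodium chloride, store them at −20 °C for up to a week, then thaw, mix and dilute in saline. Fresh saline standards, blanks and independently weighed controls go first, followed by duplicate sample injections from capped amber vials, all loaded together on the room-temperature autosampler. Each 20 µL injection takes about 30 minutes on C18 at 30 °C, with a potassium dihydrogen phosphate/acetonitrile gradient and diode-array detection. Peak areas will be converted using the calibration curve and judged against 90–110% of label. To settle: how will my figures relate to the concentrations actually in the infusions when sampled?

Let's follow the morphine from bag to detector. Saline keeps it in a neutral to mildly acidic solution, where it is protonated, soluble and little inclined to stick to plastic or glass. Freezing concentrates drug and salt in the remaining liquid, but complete thawing and mixing reverse that. Amber vials exclude damaging light, and caps limit evaporation. On the column, chloride passes through early, phosphate controls ionisation, and our standards meet the same gradient in the same matrix.

The wait deserves some arithmetic. Forty injections at 30 minutes take 20 hours, so with standards we have roughly a day. Because the controls run first, they would miss later decay. Morphine can oxidise to pseudomorphine, especially with alkali, light or heat, but we would need a loss of several percent in that day to change any but borderline decisions. In dark saline it is ordinarily stable for weeks, so our likely loss is roughly a percent or less, and the frozen week should add very little. Reinjecting a control at the end would cheaply document this, along with any instrument drift.

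We also have the weighed standard to consider. Morphine base is only about 75% of the mass of the sulfate pentahydrate, so mixing those conventions would matter greatly. That is a calculation to check once against the certificate and pharmacy label, and nothing here suggests a mismatch.

We should therefore expect our figures, corrected for dilution and expressed as the labelled form, to match the concentrations at sampling within ordinary analytical error, roughly 2 to 3%, with no meaningful downward trend through the run. We can apply the 90–110% limits as planned, treating results very near a limit as borderline and those clearly outside as real deviations in the sampled infusions.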